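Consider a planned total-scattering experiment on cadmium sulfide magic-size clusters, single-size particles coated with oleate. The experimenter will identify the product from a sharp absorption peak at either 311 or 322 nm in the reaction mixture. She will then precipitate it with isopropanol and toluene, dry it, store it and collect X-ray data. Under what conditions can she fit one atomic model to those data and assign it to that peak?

Start with what the detector receives. To a first approximation, the signal is a sum over the particles present:

S = aS(311) + bS(322) + cS(dots).

Here a, b and c are the amounts of the two cluster isomers and of ordinary quantum dots during measurement. A single model is justified when only one term matters.

The original spectrum cannot establish that. In oleate-capped CdS clusters, isopropanol and toluene purification sometimes raises c. Temperature exchanges a and b: in toluene or cyclohexane, the 311 nm isomer converts near 45 °C and returns at 15 °C, with a half-life from under an hour to days. Powder switches too. Since results are not uniform across labs, she must follow these terms in her own sample. Absorption distinguishes all three, which gives the procedure.

1. Record the mixture's spectrum as a reference.
2. Add about 160 mg to 3 mL of isopropanol and 1 mL of toluene, centrifuge, and dry quickly under vacuum. Redisperse a little and scan immediately.
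3. Require an unshifted peak about 10 nm wide. Movement between 311 and 322 nm indicates switching, while new absorption beyond both suggests dots.
4. If dots appear, try faster drying or an aprotic precipitant, and repeat. Alternatively, adapt the synthesis to phenylacetic acid, which yields powders of both isomers without notable dots, and check those.
5. Hold spare powder at the intended storage and measurement temperatures for the intended times, then scan. If the peak ratio changes at any stage, try shorter times or another temperature, exclude moisture and alcohol, and retest.
6. Scan again after collecting the X-ray data.

A student asks, "Does anyone actually know why the dots form?"

The cause is unsettled. The oleate coating, isopropanol exposure and slow drying are all candidates. The spectra reveal dots whichever is responsible, so fit one model only when the final spectrum matches the reference.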